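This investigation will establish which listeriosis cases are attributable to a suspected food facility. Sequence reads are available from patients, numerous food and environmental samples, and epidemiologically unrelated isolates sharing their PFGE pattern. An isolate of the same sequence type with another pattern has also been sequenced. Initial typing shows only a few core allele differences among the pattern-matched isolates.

Membership will be judged by clade, because an unrelated isolate can be nearer to members than they are to each other, misleading cutoffs and UPGMA. Combined assembly-based and assembly-free core calls, with missing loci ignored pairwise, will be analyzed by neighbor joining, which accommodates unequal rates. The differently patterned isolate will root the tree. Cases within the clade of facility isolates and linked patients will be included provisionally. As validation is limited, we will verify that unrelated isolates fall outside. Every assignment will require whole-genome MLST confirmation and review of exposures.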